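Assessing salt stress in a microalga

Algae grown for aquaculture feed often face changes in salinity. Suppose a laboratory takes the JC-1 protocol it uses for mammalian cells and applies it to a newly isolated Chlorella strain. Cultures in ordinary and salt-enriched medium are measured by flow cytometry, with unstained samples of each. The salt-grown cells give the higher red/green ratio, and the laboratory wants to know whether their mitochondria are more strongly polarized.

Establish first how the dye reports depolarization in this isolate. Limited evidence from another alga, Prototheca wickerhamii, shows that the uncoupler CCCP can raise the ratio, although Chlorella need not behave likewise. Stain CCCP and vehicle controls alongside the cultures, subtract background including chlorophyll fluorescence, and divide the CCCP ratio by the vehicle ratio. A result clearly below 1 provisionally supports the usual reading, pending confirmation with a second uncoupler-validated probe. With any other result, or no control, the salt response indicates at most a possible mitochondrial perturbation whose direction is unknown.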